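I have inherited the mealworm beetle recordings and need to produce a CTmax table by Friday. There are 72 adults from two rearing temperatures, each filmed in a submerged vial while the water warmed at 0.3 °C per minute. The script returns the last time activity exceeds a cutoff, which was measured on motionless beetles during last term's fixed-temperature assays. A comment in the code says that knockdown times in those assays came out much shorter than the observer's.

My first instinct is to expect low CTmax values too, but that comment only tells me which error won at a fixed temperature. The cutoff can lose faint twitches and also admit bubbles, debris or flicker. Warming water may produce more of those, and just one after coma replaces the real endpoint. Five extra minutes would add 1.5 °C here. I should provisionally expect values that are too high.

That expectation has little testing behind it, so I need my own check. I will put dead beetles through the full ramp, sum their signal in 15-second bins and use the maximum as the new cutoff. After subtracting it from the binned live traces and zeroing negatives, I will plot activity against temperature and watch any isolated late spikes.

Most importantly, I will score beetles from both rearing groups by eye, calculate script minus eye, and test whether the gap differs from zero or between groups. If Friday comes first, the table will say that these are unvalidated relative values, more likely overestimated than underestimated.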